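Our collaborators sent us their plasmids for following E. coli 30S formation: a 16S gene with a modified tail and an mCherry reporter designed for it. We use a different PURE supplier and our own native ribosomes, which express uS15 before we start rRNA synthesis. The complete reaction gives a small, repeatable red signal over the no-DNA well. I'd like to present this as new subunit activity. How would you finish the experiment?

Run that mCherry reporter with your native ribosomes alone, beside a version bearing a normal Shine–Dalgarno (SD) site and a blank containing no 16S. The ratio of the two reporter signals is your leak. Your no-DNA well cannot reveal it, because that well has no reporter to translate. Nor can your collaborators' experience settle it, since some labs see none and others around 10%, potentially enough to explain a small signal.

Next, assay reconstituted engineered subunits on the borrowed reporter. Their output over the native output gives discrimination. If this is high and native output matches the blank, keep the plasmids.

If you find leak, consider swapping in the complement of the standard strong SD, with a complemented anti-SD on the 16S. Maintain antiparallel pairing and the gap before the start codon, and add purified bS1. This can improve discrimination and lower leak to background, about 2%, though you must confirm that yourself. You need no isolation in the opposite direction, so new subunits may read the uS15 message.

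Present the result once removing only the 16S template returns fluorescence to background.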